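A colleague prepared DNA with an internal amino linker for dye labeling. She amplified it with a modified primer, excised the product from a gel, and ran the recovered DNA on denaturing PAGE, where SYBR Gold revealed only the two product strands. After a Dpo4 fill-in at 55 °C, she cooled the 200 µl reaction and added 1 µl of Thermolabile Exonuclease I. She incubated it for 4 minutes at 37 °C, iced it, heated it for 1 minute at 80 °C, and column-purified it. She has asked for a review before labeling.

Exonuclease I degrades only single-stranded DNA, so any primer that becomes part of a stable duplex escapes it. That matters when a fill-in reaction still contains free primers. On cooling to 37 °C, they can anneal through a few matching bases, and Dpo4 can extend them before they are digested. Such reactions need their polymerase and dNTPs removed before the exonuclease goes in.

Her reaction was not in that condition. She had isolated the product from a gel, and a sensitive stain then found no primers in the DNA that went into the fill-in. Active Dpo4 and dNTPs were present during digestion, but the raw material for dimers was missing. Adding the enzyme directly was therefore appropriate, and another purification would have lost product for no clear benefit.

Her enzyme amount matches the standard 0.5 µl per 100 µl, and her digestion and inactivation conditions are correct. Nothing needs repeating. She should confirm full-length duplex with the usual native and denaturing gels and go on to labeling.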